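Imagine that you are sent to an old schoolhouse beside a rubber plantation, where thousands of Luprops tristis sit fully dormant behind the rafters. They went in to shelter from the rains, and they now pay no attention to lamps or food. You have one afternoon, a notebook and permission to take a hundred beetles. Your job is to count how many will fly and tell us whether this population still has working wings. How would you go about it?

An entomologist would seize on the words "fully dormant". In that state these beetles do not fly when tossed, yet they fly en masse from a wet tile. Wetness probably drives them off, though they may just need time to rouse. So half cover an earthen tile with water in a tray, clear of the walls, and set 20 randomly chosen beetles on the island. Wait well beyond your slowest pilot takeoff, and count the fliers. Record the others as showing no flight, and dissect before you ever claim wasted muscles.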